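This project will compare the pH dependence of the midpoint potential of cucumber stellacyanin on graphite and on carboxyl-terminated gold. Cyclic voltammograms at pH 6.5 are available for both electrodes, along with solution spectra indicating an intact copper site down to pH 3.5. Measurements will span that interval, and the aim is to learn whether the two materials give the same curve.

A usable pH range will be determined for each material before any curves are compared. Fitting every trace could mistake damage for proton coupling, because a protein that is intact in acidic solution can become irreversibly inactive while adsorbed.

Essential data will be acquired at pH 6.5 first. Each lower value, in half-unit steps, will use fresh replicate films, scanned before, during and after exposure at one scan rate. Recovery will be the final baseline-subtracted peak area at 6.5 divided by the initial area. Controls will undergo identical exchanges without a pH change.

A condition will qualify only if its wave remains distinct and its recovery matches the controls within replicate scatter. Collapsed waves will be reported without midpoints, and unrecovered films will not be reused. The materials will be compared only where both qualify.

Failures will be investigated with solution circular dichroism and absorption, membrane trapping, added salt and surface infrared spectroscopy. Retained protein with shifted bands and no wave will be described as probably distorted, since orientation also affects the bands. Findings on gold will not be assumed to hold for graphite.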